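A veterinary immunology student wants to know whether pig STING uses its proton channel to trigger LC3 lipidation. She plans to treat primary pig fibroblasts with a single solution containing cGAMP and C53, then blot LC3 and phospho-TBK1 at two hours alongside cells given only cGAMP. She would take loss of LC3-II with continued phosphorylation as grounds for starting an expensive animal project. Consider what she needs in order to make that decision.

Two details stand out: the compounds share one solution, and the STING is not human.

**1. Why would her hoped-for blot be insufficient?**

In human fibroblasts and U2OS cells, C53 that arrives with the agonist holds STING in puncta and prevents it from reaching the Golgi. Reports from different laboratories conflict, and in pig cells this is something to anticipate and test. Most LC3 puncta form on vesicles that STING enters after the Golgi, so interrupted transport might be enough to abolish lipidation. TBK1 can remain phosphorylated anyway, most likely because C53 itself gathers STING into active clusters. Her blot could therefore look the same whether transport or proton flow had failed.

**2. How should she run the experiment?**

She should first map STING's movement after cGAMP alone. One delivery method is 8 µg/mL digitonin in buffer for 5–10 minutes, followed by a return to medium, provided her cells tolerate it. She should image over 0–120 minutes with antibodies that recognize pig STING and either GM130 or Golgin97. TGN46 is a poor choice, since it leaves the Golgi on STING's arrival in U2OS cells.

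She should then time C53 to Golgi arrival, before lipidation develops. Arrival seems to peak at 30–60 minutes in human fibroblasts, which gives her a starting range. Two hours is too late in human cells, where C53 no longer reverses lipidation. Finally, she should compare cGAMP alone, C53 alone, joint addition and delayed addition at her intended dose, imaging each and blotting at two hours. Pretreatment is best avoided because C53 alone also produces STING puncta.

**3. What would justify the animal project?**

She needs evidence that C53 acts on pig STING. Lyso-pHluorin can show whether it prevents vesicle deacidification, although this reporter measures pH and only indirectly reflects channel activity. Losing both deacidification and lipidation with transport intact would point chiefly to blocked proton flow, with altered conformation or coupling still possible. She should proceed only if C53 suppresses those responses while STING both reaches and leaves the Golgi.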